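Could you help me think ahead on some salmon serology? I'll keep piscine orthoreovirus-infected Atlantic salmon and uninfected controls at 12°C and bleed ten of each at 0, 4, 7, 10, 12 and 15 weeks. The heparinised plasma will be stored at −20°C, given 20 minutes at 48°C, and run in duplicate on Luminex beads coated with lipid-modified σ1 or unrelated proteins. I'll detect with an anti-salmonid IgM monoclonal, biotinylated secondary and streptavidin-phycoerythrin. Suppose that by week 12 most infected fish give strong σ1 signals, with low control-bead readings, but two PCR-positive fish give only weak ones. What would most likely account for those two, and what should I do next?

The heating step deserves a thought, since salmon IgM is less heat tolerant than mammalian IgG and some activity could be lost at 48°C. To explain these two fish, though, it would have to remove most of their binding while leaving strong signals in identically treated plasma from the rest. A modest shared loss is much more plausible, and that would mainly lower responses that were already small.

Timing and individual variation matter more. PCR detects viral RNA, which persists in this infection, and says little about when a fish became infected or how much antibody it has made. At 12°C antibodies take weeks to build, and fish differ widely, especially if infected by cohabitation.

Most likely, then, these two are late or low responders to σ1. Rerun them in a short dilution series beside a strong positive and uninfected plasma, which will check for a handling error or high-concentration interference. If you include unheated aliquots, judge them against the control beads, because nonspecific binding may rise. Then compare their Ct values and any heart histology with the other fish, and see whether weak responses become rarer at week 15, ideally rebleeding these two if they are tagged and alive. I would keep both in the analysis and leave the heat treatment as it is.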